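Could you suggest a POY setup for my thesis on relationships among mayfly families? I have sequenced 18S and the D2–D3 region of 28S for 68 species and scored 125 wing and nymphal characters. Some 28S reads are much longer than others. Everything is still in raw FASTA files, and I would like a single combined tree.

Settle as much homology as you can before searching. Map your reads onto rRNA structural templates, checking stems for substitutions that preserve pairing. Lock the reliable columns, gaps included, using POY's prealigned option. Give each uncertain loop or slipped stem a separate unaligned fragment, and keep insertions in different helices apart. Then add your morphological matrix and search all partitions together.

Submitting the raw reads would let wing and nymphal characters influence which nucleotides get matched throughout the genes. Real molecular disagreement could disappear, and equal weighting would not prevent that.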